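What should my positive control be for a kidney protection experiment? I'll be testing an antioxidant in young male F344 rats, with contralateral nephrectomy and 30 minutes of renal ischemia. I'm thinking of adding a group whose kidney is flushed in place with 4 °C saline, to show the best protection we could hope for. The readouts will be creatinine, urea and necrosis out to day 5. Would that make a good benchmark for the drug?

It would be a misleading one. Expect those kidneys to be more damaged than your untreated clamped ones, which start recovering by about day 3. Saline-flushed kidneys lag through about day 5, possibly in part because their vessels must be cut and repaired. Even a useless antioxidant could beat that benchmark.

If you want a flushed group, use histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C. Given the same surgery, it raises urea less than saline during the first three days, though that doesn't establish it as better than no flush.

Results differ between labs, so verify any benchmark in your own hands. Run cold HTK, cold saline and incision and repair without flushing together, plus shams and clamp-only rats. Match ischemia time and flush pressure, take blood at baseline and on days 1, 3 and 5, and score necrosis blind on days 3 and 5.

Cooling still matters for longer ischemia, but plain clamping suits a brief injury like yours. Make clamped rats given vehicle your main comparator, and leave saline out as a positive control.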